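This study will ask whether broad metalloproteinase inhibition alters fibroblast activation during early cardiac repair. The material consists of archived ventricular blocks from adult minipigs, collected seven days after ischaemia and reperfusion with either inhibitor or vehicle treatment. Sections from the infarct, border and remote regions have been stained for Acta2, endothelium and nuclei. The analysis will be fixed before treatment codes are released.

A hasty whole-section average would confuse the amount of injured tissue with the strength of activation, and would include vascular smooth muscle. We will therefore analyse each region separately and remove vessel-associated staining.

Acta2 will serve as the activation marker. It fails in that role in resected adult zebrafish ventricles, where activated fibroblasts show no detectable acta2 induction and the additional Acta2+ cells under metalloproteinase inhibition are negative for a col1a2 reporter. Our tissue comes from an adult mammal, in which injury does induce Acta2 in cardiac fibroblasts. Conventional scoring is appropriate, and no reporter line is required.

A blinded observer will verify staining in arterial walls and then score systematically spaced fields. The primary outcome will be the number of nucleated interstitial Acta2+ cells divided by the border-zone area sampled. Infarct and remote densities will be secondary outcomes.

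Each animal will contribute one value per region. We will report the difference between treatments with a 95% confidence interval and interpret it as a difference in myofibroblast abundance.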